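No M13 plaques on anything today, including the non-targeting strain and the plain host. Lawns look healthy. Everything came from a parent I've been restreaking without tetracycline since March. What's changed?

Your parent has probably lost its F′, which the tetracycline was maintaining. Without F pili, cells grow normally but M13 can't infect them.

1. Streak the current parent and a pre-March freezer stock on tetracycline (10 µg/ml). If only the frozen stock grows, that confirms it.
2. Spot M13 dilutions on both, using mid-log cultures grown at 37 °C, since cool or stationary cultures make few pili.
3. If neither gives plaques, try another phage aliquot and check the incubator temperature.

If the F′ is gone, rebuild your strains from a resistant colony that plaques, as adding tetracycline won't bring it back. Freeze that parent, keep it under selection, and recheck recent results, because F′ loss can pass for CRISPR immunity.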